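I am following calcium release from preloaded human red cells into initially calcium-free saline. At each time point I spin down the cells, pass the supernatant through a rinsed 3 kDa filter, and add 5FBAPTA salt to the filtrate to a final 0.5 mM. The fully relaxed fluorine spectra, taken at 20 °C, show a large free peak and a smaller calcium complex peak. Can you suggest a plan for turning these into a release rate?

The question to settle with red cell samples is whether the indicator ever shares a solution with protein. Inside the cells, some of its calcium complex seems to attach to protein, most likely hemoglobin, and becomes too broad to see at 20 °C. Recovering that share, around a third, means measuring a washed-cell lysate at 37 °C and including the signal near 7.3 ppm. Your filter, however, holds back hemoglobin and other proteins before the indicator goes in. Ordinary two-peak integration is therefore appropriate.

1. Divide the calcium complex area by the sum of both areas.
2. Multiply by 0.5 mM, and correct for the dilution caused by adding indicator. With free indicator in excess and far above its Kd, essentially all the calcium is captured.
3. Subtract a saline blank taken through the same filtration.
4. Multiply by the volume of medium and divide by the packed cell volume.
5. Plot the result against time. The initial slope is your release rate per liter of cells.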